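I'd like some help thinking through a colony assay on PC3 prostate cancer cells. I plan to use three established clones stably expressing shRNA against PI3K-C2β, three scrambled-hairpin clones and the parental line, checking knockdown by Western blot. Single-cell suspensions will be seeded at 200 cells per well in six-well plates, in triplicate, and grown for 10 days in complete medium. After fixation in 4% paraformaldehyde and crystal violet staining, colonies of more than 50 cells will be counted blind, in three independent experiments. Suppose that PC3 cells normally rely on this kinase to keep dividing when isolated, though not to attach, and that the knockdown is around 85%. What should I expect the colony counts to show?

Your assay scores cells that attach and then keep dividing, so the main question is whether the 50-cell threshold will separate the groups by day 10. Reaching it takes nearly six doublings. At a rough PC3 doubling time of 25 to 35 hours, with a day to settle, controls should manage six to nine. Many will clear the threshold, whereas cells dividing even a third more slowly will often fall short. That makes the count sensitive to the defect you describe, although it won't by itself distinguish slowing from arrest.

The remaining 15% of the kinase could support some growth, and established clones may have adapted to its loss. To erase the effect, though, that residual activity or compensation would have to restore nearly normal division in isolated cells. Given the dependence you are assuming and an 85% knockdown, a partial effect is much more likely than none.

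PC3 subclones also differ in colony-forming ability regardless of the hairpin they carry. That will add scatter, but it is unlikely to mimic or hide a substantial effect consistently across three knockdown and three scrambled clones, with the parental line as a reference.

You should expect clearly fewer colonies of more than 50 cells from the knockdown clones, with the scrambled clones close to the parental line. As a rough illustration, a control plating efficiency of 20 to 50% would give 40 to 100 colonies per well, and the knockdowns might give half that or fewer, although the size of the drop can't be predicted from the blot. Since attachment is intact, you should also see single cells and small clusters in the knockdown wells, and the colonies that do qualify will probably be smaller. The plan is sound as it stands.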